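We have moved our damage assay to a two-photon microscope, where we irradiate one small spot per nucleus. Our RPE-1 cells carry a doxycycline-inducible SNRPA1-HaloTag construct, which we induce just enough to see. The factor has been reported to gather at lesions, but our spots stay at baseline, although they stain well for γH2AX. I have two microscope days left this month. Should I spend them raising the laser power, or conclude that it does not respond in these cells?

Hold the power steady and spend those days changing how much protein is available. Until sites saturate, enrichment scales roughly with site abundance × affinity × free fraction. At minimal induction, most of your tagged protein may be occupied in splicing and unable to relocate within minutes. More power would add lesions without directly addressing that shortage.

1. Look up the expression level behind the report. Compare your present induction with one giving roughly two to four times the signal. Keep dye labeling constant and record each nucleus's brightness before damage.

2. At minimal induction, compare vehicle, 50 μM DRB to inhibit transcription, and 100 nM spliceostatin A to inhibit splicing, in separate dishes. Either drug can release engaged protein, so a spot may appear even though DRB reduces nascent RNA. Pretreat for about an hour, since a day's exposure can deplete repair proteins such as RAD51.

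3. Image immediately, because accumulation may be brief. Subtract background and calculate R(t) = [spot(t)/spot(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, provided they exceed the noise in undamaged regions. Confirm that labeled HaloTag alone does not accumulate.

4. Read the conditions together. If stronger induction and both drugs reveal a spot, limited availability is plausible. Photobleach undamaged nuclei to check that the drugs speed recovery. If mobility rises while recruitment falls at comparable damage, transcription-dependent binding sites become more likely.

5. Repeat this for any other subunit you care about. SF3A3, also part of U2, leaves damaged regions, and these inhibitors deepen its exclusion.

This explanation rests on one recruited protein in U2OS cells, so your comparisons will test whether it extends to RPE-1. A spot that needs drugs or extra expression would not establish that endogenous SNRPA1 normally accumulates.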